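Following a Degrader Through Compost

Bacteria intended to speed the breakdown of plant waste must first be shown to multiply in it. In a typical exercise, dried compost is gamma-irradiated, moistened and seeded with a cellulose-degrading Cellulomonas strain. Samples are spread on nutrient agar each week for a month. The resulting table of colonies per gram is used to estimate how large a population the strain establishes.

Nutrient agar also grows any compatible organism that survived irradiation. In dry compost, a few cells may withstand tens of kilograys, escape an immediate sterility test and become abundant after moistening.

Therefore, incubate replicate portions of moistened, unseeded compost alongside the seeded ones, and plate both at every sampling. Keep the plates a week or longer. Identify each colony type by strain-specific PCR and count only the confirmed share. Blank controls and confirmed identity justify using the totals. A rising total without either check does not establish that Cellulomonas grew.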